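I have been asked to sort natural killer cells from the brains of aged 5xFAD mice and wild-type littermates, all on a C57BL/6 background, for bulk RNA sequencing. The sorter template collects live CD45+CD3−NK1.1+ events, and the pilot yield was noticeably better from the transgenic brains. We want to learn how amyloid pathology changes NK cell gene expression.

That better yield bothers me. Microglia and F4/80+ myeloid cells can be NK1.1-positive in symptomatic SOD1-G93A cord, where microglia also turn up Klrb1c, the NK1.1 gene. If they really make the protein, Fc block won't keep them out of my tube. My extra events might not be lymphoid at all, and I could mistake microglial transcripts for an NK response.

I can't assume amyloid has this effect, since support is thin and reports conflict even in ALS mice. I'll run another pilot and see where the template's events land on CD45 versus CX3CR1.

For the sort, I'll assign lineage first. CD45-intermediate CX3CR1+ microglia get their own tube, as do CD45-high cells bearing CX3CR1 or F4/80. From the remaining CD45-high cells, I'll collect CD3−NK1.1+NKp46+CD49b+ events, leaving out CD49a+ cells to limit type 1 innate lymphoid cells. CD11b stays out of the dump channel because mature NK cells have it.

Before ordering libraries, I'll compare Klrb1c in the myeloid tubes between genotypes by qPCR. I'll also plan RNA input around the stricter gate's yield.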